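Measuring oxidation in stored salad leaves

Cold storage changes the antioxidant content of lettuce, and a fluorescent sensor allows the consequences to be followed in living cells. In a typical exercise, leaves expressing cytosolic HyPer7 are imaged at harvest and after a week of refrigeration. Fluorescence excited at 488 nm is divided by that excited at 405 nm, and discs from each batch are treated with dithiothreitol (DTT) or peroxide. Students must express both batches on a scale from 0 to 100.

A reductant does not always reduce this sensor. Where redox metabolism has shifted, DTT may oxidise HyPer7, so batch-specific zeros can conceal oxidation. Lettuce must be tested directly, since the evidence comes from another species.

Accept DTT only where it brings the ratio below mock-treated discs at three minutes. Elsewhere, obtain the minimum from leaves expressing cytosolic ascorbate peroxidase, with no DTT, after verifying a decrease against controls. If neither works and peroxide maxima match, use fresh wild-type endpoints for both batches, naming that reference. The score is 100 × (R − minimum)/(maximum − minimum).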